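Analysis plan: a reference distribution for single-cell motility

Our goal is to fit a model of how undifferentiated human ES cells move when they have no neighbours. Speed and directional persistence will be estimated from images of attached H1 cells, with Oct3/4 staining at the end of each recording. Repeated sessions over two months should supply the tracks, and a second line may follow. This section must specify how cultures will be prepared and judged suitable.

The natural first attempt is to plate on Matrigel, add a ROCK inhibitor and track whichever cells lie alone. Colonies persist on Matrigel at 10 µM Y-27632, however, so the model would rest on a selected minority.

We will instead seed dissociated cells at about 10,000/cm² on untreated polystyrene in fibroblast-conditioned medium, with 10 µM Y-27632 throughout. H1 cells attach in this setting and self-renew predominantly as separate cells. Reduced junction strength is thought to contribute, though that link is unproven.

The inhibitor stays in during both feeding and imaging, as hands-on experience indicates that few cells attach in its absence. All fitted parameters will therefore be reported as describing ROCK-inhibited cells on plastic. Cultures will be split with trypsin-EDTA every 3–4 days to limit the small clusters that come with crowding. Scheduling will allow for growth a little slower than on Matrigel. Since chromosomal stability over months remains unsettled, we will check karyotypes during the project.

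Should a defined medium be required, we will use poly-D-lysine plates with mTeSR, leaving density and dose unchanged and expecting more clusters and somewhat slower expansion. In day-to-day use, mTeSR does not support attachment to bare plastic even with inhibitor.

Any new line or medium will first be seeded in untreated and Matrigel-coated wells, each with inhibitor. We will count attached cells on days 1 and 3, then assess spacing and Oct3/4. That tells us whether the cells disperse, but not by what mechanism. Poor growth on Matrigel as well means troubleshooting and repeating. Poor attachment to plastic means trying conditioned medium or poly-D-lysine, and clustering means seeding more thinly. Cells that stall or differentiate will stay on Matrigel, outside this model. Cultures that multiply, remain mostly separate and keep Oct3/4 will go forward to tracking, with pluripotency confirmed before extended use.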